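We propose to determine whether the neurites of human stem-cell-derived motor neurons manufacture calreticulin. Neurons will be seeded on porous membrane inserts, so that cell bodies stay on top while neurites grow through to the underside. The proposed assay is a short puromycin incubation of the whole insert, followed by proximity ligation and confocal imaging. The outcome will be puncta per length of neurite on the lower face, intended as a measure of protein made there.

Labelling intact inserts would reveal newly synthesised calreticulin in neurites without establishing its origin. In rat cortical neurons in microfluidic chambers, puromycin supplied only to cell bodies gives axonal Rtn-1C signal across 750-µm grooves within 15 minutes. The route is unresolved, and the effect is not established for calreticulin or motor neurons. However, a thin porous membrane gives us no grounds to assume better separation. We will therefore start with one-sided labelling and test whether it stays confined.

1. The primary inserts will receive 1.8 µM puromycin in the lower well only, for 15 minutes, followed by immediate fixation. Both faces will be imaged. The state of the cell bodies will decide whether these inserts can be interpreted, since small molecules can pass through the pores.

2. Background inserts will receive 40 nM emetine on the neurite side for 90 minutes before an identical pulse. We will confirm that this starting dose lowers the signal in our cells.

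3. Specificity will be assessed with calreticulin siRNA applied to the neurite side for 24 hours, with the expectation of fewer puncta.

4. Sister inserts will be pulsed from above only and imaged on both faces. Neurite signal above background will be recorded as crossover. Direct labelling from below should produce more.

5. If a pulse from below labels the cell bodies, we will remove them from fresh inserts by scraping the upper face before the pulse, confirm their removal, and label the isolated neurites alongside matched emetine controls. Cell bodies cannot supply labelled protein to neurites already severed from them.

For each differentiation, the emetine count will be subtracted from the primary count, both expressed per length of neurite. We will report local synthesis when that difference is reproducibly positive and the cell bodies were either virtually unlabelled or removed before labelling.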